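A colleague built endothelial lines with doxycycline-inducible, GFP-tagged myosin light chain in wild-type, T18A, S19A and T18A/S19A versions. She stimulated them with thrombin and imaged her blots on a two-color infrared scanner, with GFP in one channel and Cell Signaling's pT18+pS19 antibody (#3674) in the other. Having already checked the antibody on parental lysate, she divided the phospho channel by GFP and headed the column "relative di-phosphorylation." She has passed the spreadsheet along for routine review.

The heading is wrong for S19A. On immunoblots, this antibody binds S19A that is phosphorylated solely on T18. Signal is therefore expected from that line and wild type, but not from T18A or T18A/S19A. Infrared detection and GFP normalization do nothing to change what the primary antibody binds.

Her parental check could not reveal this, probably because native mono-phosphorylated light chain mostly carries pS19. Microscopy would also be falsely reassuring, since the antibody barely stains S19A cells. The check has to use the mutants themselves, on blots.

She should resolve the existing lysates on Phos-tag gels and probe with #3674 and for total light chain. Stimulated GFP-tagged wild type must provide the reference positions, because the tag changes migration. Once its three forms are resolved, she should verify that the S19A signal matches the one-phosphate form and that the double mutant is negative.

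She can then replace the column using the total-protein signal, dividing the two-phosphate band's density by the sum of the zero-, one- and two-phosphate bands. The original ratio should not be reused to compare T18 phosphorylation, as equal antibody binding to mutant and wild type has not been established.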